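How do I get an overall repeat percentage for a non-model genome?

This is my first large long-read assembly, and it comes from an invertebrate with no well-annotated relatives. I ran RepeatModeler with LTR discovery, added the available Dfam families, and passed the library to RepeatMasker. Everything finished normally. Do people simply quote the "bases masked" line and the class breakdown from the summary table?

That line can be much too low. The library mainly captures dispersed elements, and RepeatMasker's own tandem detection favors short motifs. Long satellites fall between the two. The omission can reach tens of percentage points, although there is little evidence on how often it does. Tandem-poor genomes may barely change, so measure yours.

Start by hardmasking the interspersed hits in a duplicate FASTA, which keeps them from being found again. For each scaffold, run Tandem Repeats Finder:

`trf scaffold.fa 2 7 7 80 10 50 500 -d -h -l 10`

The 500 is the maximum period. Test 2000 on one chromosome and switch if it covers appreciably more.

Subtract one from the start coordinates to make BED intervals, then merge them, since an array is often reported at several periods. The number to quote is 100 × (bases in the union of tandem and RepeatMasker intervals) / (assembly length). Softmask your original FASTA with this union too, and look for leftover periodicity in self dot plots.

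For the breakdown, quote ranges across your pipeline and another, such as HiTE. Agreement on the interspersed total does not validate individual classes.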